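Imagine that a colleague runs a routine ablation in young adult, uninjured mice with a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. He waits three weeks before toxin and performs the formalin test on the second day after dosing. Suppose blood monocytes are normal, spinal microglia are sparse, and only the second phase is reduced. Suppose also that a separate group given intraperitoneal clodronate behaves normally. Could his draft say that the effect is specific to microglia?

The draft would go beyond the evidence, because none of these checks examines dorsal root ganglion macrophages. Toxin can deplete them on his test day even though blood monocytes have been replaced and are safe. Intraperitoneal clodronate can spare them, so that group does not exclude their involvement. The phase pattern is also inconclusive, since macrophage depletion can produce it, with the affected phase differing between labs.

The most useful revision is to repeat the assay three days after the final toxin dose. Ganglion numbers can be close to normal then, with spinal microglia still largely gone. It remains an open question whether the behaviour would differ.

He should first confirm the interval on days 2 and 3 against toxin-only controls, with Iba1 staining of dorsal horn and lumbar ganglia and F4/80 staining of paw skin, adding later days if recovery is incomplete. The behavioural cohort needs the same histology. Until the effect is seen with normal peripheral counts and depleted microglia, he should attribute it to the loss of CX3CR1-positive cells.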